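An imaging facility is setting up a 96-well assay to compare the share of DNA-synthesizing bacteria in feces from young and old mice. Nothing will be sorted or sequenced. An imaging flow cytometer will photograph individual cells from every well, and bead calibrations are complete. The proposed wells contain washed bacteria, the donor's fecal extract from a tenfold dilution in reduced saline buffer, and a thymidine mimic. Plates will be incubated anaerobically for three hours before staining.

Bright cells in these images arise when bacteria build EdU into new DNA in the well and a dye is later clicked onto it. The count therefore reflects the incubation conditions as well as the donor.

**1. Why would the proposed plate fail to distinguish the ages?**

Extract this dilute gives next to no labeling on its own, most likely because replication is not sustained. Both ages could read as blank, however sensitive the camera. The decisive change is to make half the medium reduced BHI.

**2. How should the assay be run?**

Exclude oxygen until the cells are fixed.

- Suspend fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
- Spin out debris at 700 × g for one minute, then collect bacteria at 6,000 × g for three minutes and retain the supernatant.
- Combine that supernatant 1:1 with autoclaved, reduced BHI containing hemin.
- Wash and resuspend the bacteria in reduced PBS, and add them to the medium at 1:10. Set up pure-broth and no-EdU wells too.
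- Give 20 µM EdU for three hours at 37°C.
- Fix with 40% ethanol, click all wells with 5 µM far-red azide, wash, and stain with SYBR Green.
- Divide far-red positives by SYBR-stained cells, and subtract the corresponding no-EdU value.

**3. How should the facility check and interpret it?**

Signal confined to the pure-broth wells points to a medium problem. The half-and-half recipe has a narrow evidence base in healthy mice, so try 0, 25, 50, 75 and 100% broth for both ages. Adopt the smallest share that labels nearly as well as full broth in both.

An age difference then concerns the potential to replicate in that medium, which may differ from activity in the animal. Some taxa, including certain Bacteroides and Akkermansia, can grow without labeling, so a change in community composition could also shift the count.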